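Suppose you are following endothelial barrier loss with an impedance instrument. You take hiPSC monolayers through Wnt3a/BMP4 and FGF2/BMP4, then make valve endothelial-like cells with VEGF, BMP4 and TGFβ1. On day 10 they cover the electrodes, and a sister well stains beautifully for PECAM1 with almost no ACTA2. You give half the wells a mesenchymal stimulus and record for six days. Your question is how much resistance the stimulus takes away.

Most people would trust the sister well and divide each treated trace by the untreated trace. But that stain tells you only about day 10. These cells can turn mesenchymal on their own during the recording, and when both traces fall, the ratio makes your stimulus look feeble. The probable reason is that two of your ingredients, BMP4 and TGFβ1, drive that very change.

So build a steadier reference. With these progenitors, VEGF is enough. Give them 100 nanograms per milliliter in E6 from day 4, feed every other day, and keep your reference wells on that full amount until recording ends. On day 10, move the test wells off VEGF and onto FGF2 at 100 and TGFβ1 at 50 nanograms per milliliter.

Will that hold in your hands? Labs get differing results, and some see drift only after several passages, so test it. Inspect the raw reference traces, and stain untreated sister wells through day 16. You want cobblestones, PECAM1 and nuclear NFATC1 at the finish, because resistance alone cannot establish cell identity.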